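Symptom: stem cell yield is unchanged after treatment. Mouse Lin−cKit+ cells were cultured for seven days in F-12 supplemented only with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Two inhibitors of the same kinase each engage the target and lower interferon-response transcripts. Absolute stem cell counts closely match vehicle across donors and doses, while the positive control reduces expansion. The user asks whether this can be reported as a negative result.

Yes, it can. Dependence on basal interferon signaling may be obscured in albumin-containing media, where differentiation and inflammatory cytokines increase. These cells were already grown without albumin in low-inflammation polyvinyl alcohol medium, so that concern does not apply and no change of medium is needed.

Proceed with the ordinary analysis. Give the donor-paired inhibitor/vehicle ratios with confidence intervals, alongside the engagement data and positive control. State that the kinase's activity was not detectably required for phenotypic stem cell expansion under these conditions. Claims about repopulating ability would need transplantation.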